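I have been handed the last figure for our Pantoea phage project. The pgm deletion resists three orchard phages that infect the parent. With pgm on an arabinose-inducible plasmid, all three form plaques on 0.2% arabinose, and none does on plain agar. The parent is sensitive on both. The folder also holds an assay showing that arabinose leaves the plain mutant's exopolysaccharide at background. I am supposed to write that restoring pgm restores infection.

Induced plates differ from uninduced plates in sugar as well as expression, and sugar alone can reverse this sort of defect. I see no route from arabinose around Pgm, but that excludes nothing. Neither does the polysaccharide assay, since traces of receptor may support plaques.

I will titer each phage on the parent, empty-vector mutant and complemented mutant, with and without arabinose. If the empty-vector mutant stays resistant on arabinose, I can credit pgm. If it becomes as sensitive as the complemented strain, I need to repeat the test with the native promoter.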